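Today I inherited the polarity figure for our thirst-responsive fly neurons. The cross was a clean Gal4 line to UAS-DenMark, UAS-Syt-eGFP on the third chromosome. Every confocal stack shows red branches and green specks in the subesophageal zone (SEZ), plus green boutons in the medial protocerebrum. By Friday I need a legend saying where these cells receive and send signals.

I'm tempted to write "local output," but this stock can give stray green SEZ staining regardless of driver. Every fly shares the reporter, so consistency settles nothing. The artifact is poorly characterized, which means checking our stock. I'll cross it to Gal4-free flies and process the progeny beside experimental brains with identical staining and imaging. Only specks on our cells' branches and clearly above those controls will count. Friday's legend will suggest SEZ input and protocerebral output, noting that the specks were left uninterpreted because the reporter can label that region aberrantly.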